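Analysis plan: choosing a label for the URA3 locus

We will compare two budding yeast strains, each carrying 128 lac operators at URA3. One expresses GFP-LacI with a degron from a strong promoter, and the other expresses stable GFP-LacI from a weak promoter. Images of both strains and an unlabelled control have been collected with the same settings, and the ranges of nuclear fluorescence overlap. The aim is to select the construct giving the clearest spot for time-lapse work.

We will subtract autofluorescence, bin cells by nuclear background and report the stable-to-degron ratio of background-subtracted spot intensity within each bin. Background alone cannot predict occupancy, because proteolysis of bound LacI adds to its off-rate, scaling apparent Kd by 1 + (degradation rate/dissociation rate). Below saturation, we expect stable protein to be brighter by roughly an order of magnitude. We will not derive this ratio from half-life, since evidence is limited to one degron and direct interference remains possible. Unless the comparison contradicts this expectation, we will adopt the stable, weakly expressed construct.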